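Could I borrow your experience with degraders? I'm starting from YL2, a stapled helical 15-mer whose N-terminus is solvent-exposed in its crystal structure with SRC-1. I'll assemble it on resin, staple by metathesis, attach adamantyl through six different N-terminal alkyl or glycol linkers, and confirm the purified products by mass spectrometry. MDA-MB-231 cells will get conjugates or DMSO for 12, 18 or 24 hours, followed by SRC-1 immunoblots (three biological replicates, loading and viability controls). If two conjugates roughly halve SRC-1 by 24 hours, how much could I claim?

If I imagine this claim later proving wrong despite correct masses, even loading and healthy cells, I first look at binding. Mass spectrometry cannot tell me whether the linker and adamantyl group disturbed the helix. But the staple supports the fold, and the attachment point faces solvent, so a large loss of affinity seems unlikely. Poor binding would also tend to produce inactive compounds. It might explain some of the four failures, but it would hardly manufacture two successes.

Next I ask whether the band could halve while the protein remained in the cell. A hydrophobic tag might move SRC-1 into an insoluble fraction that is discarded, leaving the loading control untouched. That would require about half the protein to aggregate and escape clearance. I have no particular reason to expect that, and lysing whole cells in hot SDS largely removes the possibility.

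The likelier mistake is claiming a mechanism that the blot cannot see. Abundance reflects synthesis as well as destruction, and DMSO alone does not separate the tag's contribution from the peptide's. Tag-driven degradation is the natural explanation, particularly if the loss deepens with time and depends on the linker, but linkers can also change uptake. This limits the wording without undermining the observation.

I would claim that two adamantyl-YL2 conjugates reproducibly lower SRC-1 protein by about 50% in MDA-MB-231 cells at 24 hours and the tested concentration, without detectable toxicity if the viability controls hold. That is a sound screening result, and I would call them candidate degraders. To claim targeted degradation, I would add untagged YL2, free adamantane and a nonbinding tagged peptide, then show unchanged mRNA, faster protein turnover and rescue by proteasome inhibition. Potency and selectivity would need a dose response and, as a start, SRC-2 and SRC-3 blots.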